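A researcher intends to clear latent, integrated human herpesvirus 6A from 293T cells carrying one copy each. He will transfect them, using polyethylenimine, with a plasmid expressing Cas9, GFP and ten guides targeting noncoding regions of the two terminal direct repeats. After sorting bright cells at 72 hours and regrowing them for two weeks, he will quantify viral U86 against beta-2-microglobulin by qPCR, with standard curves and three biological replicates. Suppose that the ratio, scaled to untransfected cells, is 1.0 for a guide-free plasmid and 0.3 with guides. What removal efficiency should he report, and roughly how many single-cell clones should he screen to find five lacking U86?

If the clone screen disappointed despite good controls, the likeliest weak step would be the conversion of a bulk DNA ratio into a fraction of cells. With one viral copy per cell, each cell should contribute either one U86 template or none. U86 lies between the repeats, away from the guide sites, so small indels cannot erase its amplicon. Cuts repaired without excision leave it detectable and are correctly counted as failures.

The qPCR cannot distinguish integrated U86 from excised DNA that lingers or reintegrates. However, two weeks allows roughly ten or more doublings, diluting a nonreplicating fragment about a thousandfold. Substantial persistence would require replication or frequent reintegration, neither of which is likely to dominate here. It would also make excision look less efficient, while cells retaining U86 would still be correctly counted for the purpose of this screen.

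The controls also cannot reveal whether edited and unedited cells grow differently after cutting. Such selection could shift the ratio from its value at 72 hours, but clones will come from the regrown population that was actually measured. Their cloning efficiencies would have to differ severalfold to upset the estimate seriously, and there is little reason to expect that in recovered 293T cells.

He should report about 70% removal of U86 in the sorted, regrown population, calculated as 1 − 0.3/1.0. Five negative clones will require about seven or eight established clones on average. Screening ten gives about a 95% chance of finding at least five, and twelve gives about 99%, so a dozen is a sensible target, with extra wells seeded to allow for failed outgrowth. Before calling those clones entirely virus-free, he should test other viral loci and the repeats, since excision can leave repeat sequence behind.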